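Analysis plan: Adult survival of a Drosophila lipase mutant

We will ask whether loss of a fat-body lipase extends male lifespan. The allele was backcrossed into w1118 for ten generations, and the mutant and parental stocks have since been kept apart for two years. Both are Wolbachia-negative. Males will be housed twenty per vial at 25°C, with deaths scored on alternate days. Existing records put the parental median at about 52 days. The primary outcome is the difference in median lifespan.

Only cohorts that test negative for Nora virus will enter the primary analysis. Our baseline is suspiciously short, and silent infection of controls could mimic an extension of a third or more despite backcrossing. Both stocks will undergo RT-qPCR at three weeks of age or older. Any positive will trigger bleaching of embryos from both (3%, three minutes, two one-minute distilled-water rinses), then recolonization with cultured commensals, without fecal transfer. Descendants and aged cohort members will be retested for reinfection. We will compare medians from at least three independent cohorts by ANOVA and claim no extension if controls catch up.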